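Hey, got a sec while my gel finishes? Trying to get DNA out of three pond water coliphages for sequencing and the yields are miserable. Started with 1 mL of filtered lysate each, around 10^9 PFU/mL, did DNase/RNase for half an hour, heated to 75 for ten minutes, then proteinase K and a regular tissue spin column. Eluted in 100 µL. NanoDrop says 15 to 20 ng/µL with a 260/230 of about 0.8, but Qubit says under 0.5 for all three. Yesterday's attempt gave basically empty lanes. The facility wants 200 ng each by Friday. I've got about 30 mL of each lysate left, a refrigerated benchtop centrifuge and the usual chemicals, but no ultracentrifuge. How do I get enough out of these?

Concentrate the phage with PEG first. Trust the Qubit: 1 mL at that titre holds only about 50 ng of a 50 kb genome.

Treat 25 mL with DNase/RNase, dissolve in PEG 8000 to 10% and NaCl to 1 M, and refrigerate overnight. Spin at 10,000 g for 30 minutes at 4 °C (or 4,000 g for an hour), then resuspend in 200 µL SM buffer. Mark the tube, as the pellet may be invisible.

Add EDTA to 20 mM and skip the 75 °C step, which can open capsids while DNase is still active. Digest with proteinase K and kit lysis buffer at 56 °C for an hour, run the column with an extra wash, and elute in 40 µL warm buffer. Expect a few hundred nanograms.

Start plate lysates tonight as backup. Without PEG, use a 100 kDa centrifugal filter.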